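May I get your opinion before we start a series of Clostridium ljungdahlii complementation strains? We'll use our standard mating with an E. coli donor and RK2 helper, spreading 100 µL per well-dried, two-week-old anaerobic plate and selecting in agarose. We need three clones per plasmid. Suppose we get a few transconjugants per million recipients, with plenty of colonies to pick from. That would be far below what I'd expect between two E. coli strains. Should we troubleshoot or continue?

You should continue. A few transconjugants per million recipients is typical for helper-assisted transfer into C. ljungdahlii, and matings between E. coli strains are the wrong yardstick for it.

I would suspect an avoidable loss if a lab were short of colonies and mating on recently poured agar, or spreading something like 1 mL. Each of those lowers the number of transconjugants from a given quantity of cells in this system, and even concentrated cells do less well on two-day-old plates. You already spread 100 µL on well-dried plates that are two weeks old, so neither loss applies. The frequency you describe would mean that your protocol is working.

For the series, pour batches early enough that each mating has its aged plates ready. Keep your present culture volumes, because transfer this rare can leave a scaled-down mating with no colonies at all. Select in agarose as usual, pick three clones per plasmid, confirm them by your normal checks, and move on to the complementation experiments.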